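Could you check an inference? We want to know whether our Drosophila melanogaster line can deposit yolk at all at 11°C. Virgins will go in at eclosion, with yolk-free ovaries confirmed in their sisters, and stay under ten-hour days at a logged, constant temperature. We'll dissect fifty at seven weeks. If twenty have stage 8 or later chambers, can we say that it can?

A reading this late in a continuous treatment calls to mind the way responses fade, probably through adaptation. That misleads when the late value is taken for the strongest effect. In such flies, yolk appears in roughly half within two weeks, is rarest near three, and returns in about half by six to nine without warming. Anyone seeking deep arrest must find that window for their strain.

You are asking only whether deposition is possible. Arrest may well have weakened, but your females start without yolk and never leave the cold, so any yolk was deposited there, early or late. Keep your single dissection, and if you find those chambers, say yes.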